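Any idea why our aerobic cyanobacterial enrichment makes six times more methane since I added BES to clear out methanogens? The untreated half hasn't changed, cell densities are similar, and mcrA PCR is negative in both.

Most likely the BES itself is stimulating production, since methanogens look unlikely. Consider these in order:

1. BES can raise methane production many-fold in lit, oxygenated water without detectable methanogen activity. The mechanism is uncertain, but it may be a stress response by your cyanobacteria or accompanying photosynthetic bacteria. Try lower doses alongside matched sodium chloride controls, in light and dark. A rise that depends on both dose and light would point to the phototrophs.
2. The peak may be ethylene, which BES breakdown can release and a short GC method can merge with methane. Inject both standards, then cool the oven or use an alumina PLOT column to separate them.
3. The stock may carry methane or a precursor, such as DMSO. Make a fresh aqueous solution from another lot.

Run the ethylene standard first because it's quick, then incubate sterile medium, spent filtrate and live culture with and without BES under your usual lighting. Production without cells points to chemistry or contamination. If the peak remains ambiguous, confirm it by GC-MS. Use the untreated half for the culture's normal rate.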